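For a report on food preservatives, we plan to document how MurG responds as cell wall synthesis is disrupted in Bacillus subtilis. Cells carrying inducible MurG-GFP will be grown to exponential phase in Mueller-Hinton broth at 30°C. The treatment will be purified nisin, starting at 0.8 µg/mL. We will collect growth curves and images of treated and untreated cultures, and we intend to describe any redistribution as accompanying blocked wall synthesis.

The intended reading is sound. MurG images become misleading when large foci are used to decide whether a compound of unknown action inhibits wall synthesis, because the ionophore valinomycin produces such foci while synthesis continues. Here the compound is nisin. It binds lipid II and stalls wall synthesis under these conditions. It also forms pores and depolarizes cells, but that does not undo the wall block, and the images are not being asked to establish it.

The analysis will proceed as follows.

1. We will grow cultures with the same inducer concentration throughout, so that differences in expression are not mistaken for a response.
2. At an OD600 of 0.3, we will split each culture into treated and untreated portions. Starting from 0.8 µg/mL, we will use the growth curves to settle on a dose that reduces growth by 50–70% without lysis.
3. We will image both portions at 10 and 30 minutes with identical exposure settings. Fields will be chosen in transmitted light to avoid favouring striking fluorescence.
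4. We will exclude visibly lysed cells and record how many were excluded, since their signal does not represent localization in an intact cell.
5. Using coded files, we will score each cell for large foci, small foci and cytosolic fluorescence. A cell may fall into more than one category. We expect nisin to produce large foci and to displace MurG into the cytosol.
6. We will calculate each proportion as the number of cells showing the feature divided by the number of intact cells scored. Independent cultures will serve as replicates, and each will be compared with its own untreated portion.

No additional reporter is needed for this aim. We will present the redistribution of MurG as accompanying nisin's block of wall synthesis, as planned.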